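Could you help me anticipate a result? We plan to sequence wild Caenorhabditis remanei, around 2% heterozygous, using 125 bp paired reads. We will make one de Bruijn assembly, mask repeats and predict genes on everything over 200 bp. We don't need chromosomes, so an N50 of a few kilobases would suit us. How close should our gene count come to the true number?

You would be counting objects in something pieced together from two slightly different originals. Where the originals disagree, the software probably keeps both, and clustered disagreements may multiply the alternatives further. The pieces then add up to more than the whole.

With alleles as your two originals, I would expect too many predictions at that N50, possibly tens of thousands without transcript or protein support. Some true genes would also be absent, so you could report both false gains and false losses.

A shattered heterozygous assembly can grow by about half through short redundant fragments while missing 5–10% of the genome. The evidence for those sizes is narrow, so measure your own case. Try adjacent parameter values, because one small step can separate failure from success. Map your reads onto each assembly, remove duplicates, and compare SNPs per base and depth with what the raw k-mer spectrum predicts. Both drop in expanded sequence, where each allele attracts its own reads, and both tend to rise where paralogs have collapsed. Count genes on a contiguous assembly whose length and heterozygosity match the k-mer estimates.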